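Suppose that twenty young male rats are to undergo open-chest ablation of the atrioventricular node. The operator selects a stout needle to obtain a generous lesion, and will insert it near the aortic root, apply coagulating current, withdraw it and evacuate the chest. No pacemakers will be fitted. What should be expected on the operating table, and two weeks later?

The two times must be considered separately, because the instrument can do further damage after making its lesion. Proteins denatured around a hot probe fasten it in place. Extracting it then pulls on weakened tissue, which is especially dangerous when blood lies just behind.

A stout needle may well produce immediate block in most of these rats. It can also stick to the myocardium and rend it, so the early tracings will flatter the method. More than half the animals may bleed to death, and very few may be in block at two weeks. Other laboratories have made needles work, so this forecast is a risk to be checked.

Changing to a thinner needle does not solve the problem. The useful change is to omit penetration, which chronic block does not require. The operator should seat a rounded, polished 0.8 mm tip lightly on the surface between the fat pad and aorta, and give 25 W for 3 seconds. A 2 mm tip usually reaches the aorta, with fatal consequences. A small initial series, scored by persistent block among all operated rats, should precede the full twenty.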